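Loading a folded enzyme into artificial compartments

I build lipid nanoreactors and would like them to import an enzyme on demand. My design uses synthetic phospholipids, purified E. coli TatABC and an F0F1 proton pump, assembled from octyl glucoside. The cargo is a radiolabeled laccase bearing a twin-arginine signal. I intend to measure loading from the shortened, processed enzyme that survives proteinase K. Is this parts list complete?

Add MPIase purified from E. coli. This glycolipid appears to bring precursors to the translocase, and synthetic phospholipids contain none. With your present components, expect practically empty compartments.

Deliver it by fusion, together with dioleoylglycerol, which helps maintain the proton motive force and suppresses spontaneous insertion. Target about 5% of each relative to final phospholipid. The level in the donor liposomes is that target divided by their share of the phospholipid, so donors contributing one fifth need 25% each. Mix them with your reactors, freeze, thaw and sonicate three times, and pass the product through 0.4 µm pores.

Change the readout as well. You have no leader peptidase, so imported cargo will remain full length. Energize with ATP, digest, and report all protected cargo as a fraction of input.

Expect low loading. Support for this approach is limited to one laboratory and two substrates, and 5% is not an established optimum. Test your laccase with and without MPIase, keeping dioleoylglycerol in both. Because folded enzymes can resist proteolysis, also verify that protection disappears with detergent during digestion or a protonophore during import.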